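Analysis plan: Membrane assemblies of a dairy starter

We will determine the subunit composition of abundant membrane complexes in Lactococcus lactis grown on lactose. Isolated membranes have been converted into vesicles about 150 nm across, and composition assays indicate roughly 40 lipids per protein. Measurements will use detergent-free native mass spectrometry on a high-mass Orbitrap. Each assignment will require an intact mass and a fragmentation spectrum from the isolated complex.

We will match the supercharging additive to the lipid load. Synthetic-liposome recipes use strong agents to disperse roughly twenty times more lipid per protein, and were not designed around the aggregation of crowded native vesicles. We will therefore include glycerol, despite its customary removal, for mild supercharging and membrane stabilization.

After 100 kDa filtration, samples will contain 5% (v/v) glycerol, 500 mM ammonium acetate and about 300 μg/mL protein. Consistently positioned, uncoated 4–5 μm emitters will operate at 1.2–1.5 kV. Surveys will begin at −160 V desolvation, 300 °C and 5 V in the collision cell.

Because transfer to this organism is uncertain, we will first compare aliquots with and without glycerol at fixed settings. Acceptance requires more complexes resolved without collision-cell activation and spray lasting about 2,000 microscans.

Assignments will rest on combined electron-capture and collisional fragmentation, supported by mass balance, charge balance and cofactor retention in separate subunit-ejection measurements. Undetected proteins will not be scored as absent, since deeply embedded ones are easily missed.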